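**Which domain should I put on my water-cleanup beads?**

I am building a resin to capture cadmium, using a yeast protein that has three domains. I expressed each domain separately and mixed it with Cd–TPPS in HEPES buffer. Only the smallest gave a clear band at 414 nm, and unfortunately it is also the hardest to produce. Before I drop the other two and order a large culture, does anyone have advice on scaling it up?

**Best answer:** You have not ruled out the easier domains yet. A domain can strip cadmium from TPPS and then stick to the empty dye, red-shifting it until it resembles the original 432 nm complex. Your screen may simply have favored the domain that sticks least.

Rescreen all three with 0.1% SDS to suppress that sticking. Form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, then add the detergent and about 0.05 mg/mL protein. Scan 400–450 nm, looking for 414 nm to climb and 432 nm to drop against a no-protein blank.

For each domain, compare cadmium-free dye with and without SDS to see whether the detergent restores its 414 nm position. Also spike each assay with EDTA, which should bring up that peak despite the protein. Use 0.1 mg/mL lysozyme as your negative.

Don't rank affinities by peak height. The test is qualitative, its track record is short, and SDS might unfold a domain. Check the candidates by calorimetry in plain buffer before scaling up.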